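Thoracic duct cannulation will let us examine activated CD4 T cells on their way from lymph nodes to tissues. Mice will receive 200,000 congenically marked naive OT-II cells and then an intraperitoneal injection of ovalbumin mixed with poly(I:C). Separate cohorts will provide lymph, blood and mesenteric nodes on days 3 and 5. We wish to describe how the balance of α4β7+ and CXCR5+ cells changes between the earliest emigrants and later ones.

Data on early emigrants usually come from large transfers because small ones put very few cells into circulation. With 5,000 cells, expect on the order of a hundred donor cells per gram of day 3 blood. Yet the input that makes collection practical also raises early α4β7 frequency in the mesenteric nodes, despite what competition for dendritic cells would suggest. This effect fades by day 5. A falling percentage in lymph therefore probably mixes real kinetics with a transfer effect, and cannot tell us the size of either.

First, we will add recipients of 5,000 and 50,000 cells to both harvest days, with immunization held constant. The day 3 groups matter most, as later samples conceal the effect.

Second, we will compare doses in the nodes, where the smallest transfer can be phenotyped early.

Third, we will compute difference = high-dose percentage − low-dose percentage for every marker and day. Confidence intervals will show whether the anticipated α4β7 excess narrows to about zero. We anticipate no detectable difference for CXCR5+ or double-positive cells.

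Fourth, we will weigh each terminal bleed and divide donor cells per gram by donor cells in the nodes, subset by subset. Comparable values across doses, which we expect, would count against an explanation based on exit. The ratio is only a proxy, since it also reflects survival and entry into tissues.

Fifth, cannulation will use the smallest workable transfer. For day 5, 50,000 cells should yield about as many as 200,000. Early lymph results will appear beside the low-dose node control and be described as dose-dependent. CXCR5+PD-1+ emigrants will be scored in lymph, as blood can miss them entirely.

The effect is unexplained and established only for this receptor and regimen, so any other system needs its own titration. Stable CXCR5 frequencies will not establish that later germinal centers are unaffected.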